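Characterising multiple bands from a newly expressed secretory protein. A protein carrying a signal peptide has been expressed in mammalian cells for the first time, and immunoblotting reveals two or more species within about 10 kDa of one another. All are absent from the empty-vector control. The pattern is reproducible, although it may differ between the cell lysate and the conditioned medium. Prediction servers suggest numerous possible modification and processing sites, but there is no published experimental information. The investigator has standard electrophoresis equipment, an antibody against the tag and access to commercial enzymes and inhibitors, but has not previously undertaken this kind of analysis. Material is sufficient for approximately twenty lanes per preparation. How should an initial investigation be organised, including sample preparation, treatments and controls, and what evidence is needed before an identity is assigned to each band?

Test N-glycosylation first, because variable site occupancy and glycan maturation are the commonest explanations. O-glycosylation and proteolytic processing come next.

1. Prepare matched samples. Collect serum-free medium for 16 to 24 hours, clear it and concentrate it 10- to 20-fold. Lyse the washed cells with EDTA-free protease inhibitors, and freeze both fractions in aliquots.

2. Run the first digests. Denature in 0.5% SDS and 40 mM DTT at 95 °C for 10 minutes, then treat each fraction with buffer alone, Endo H or PNGase F for an hour at 37 °C. Add 1% NP-40 before PNGase F, which SDS inhibits. Two empty-vector samples, a ladder and RNase B with and without enzyme, stained separately, bring this to about twelve lanes.

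3. Interpret the pattern. Collapse with PNGase F indicates N-glycan differences, with each glycan contributing roughly 2 to 3 kDa. An Endo H-sensitive lysate band alongside a resistant secreted band suggests ER precursor and mature product. Bands that shift but keep their spacing differ in something else.

4. Use the remaining lanes on persistent bands. Add sialidase with and without O-glycosidase, using fetuin as a control. O-glycosidase misses many O-glycans, so a negative result does not exclude them. Try lambda phosphatase both alone and after PNGase F, in phosphate-free buffer with manganese and no phosphatase inhibitors. A doublet can survive each enzyme separately yet merge with both, possibly because glycans mask the shift or shield the phosphate. Compare with PNGase F alone: merging that retains the combined signal and is blocked by phosphatase inhibitors points to phosphorylation.

5. Test processing in a fresh culture. Try a furin inhibitor at around 25 µM if a suitable site is predicted, and compare tags at each end, placing any N-terminal tag after the signal peptide. Lysis directly into hot SDS reveals whether cleavage occurs during handling. An unglycosylated, lysate-only band may retain its signal peptide.

Assign an identity only when two independent approaches agree across separate preparations, typically a controlled enzyme or inhibitor shift plus the predicted change after site mutation. If bands remain unexplained, purify through the tag and submit them separately for mass spectrometry or N-terminal sequencing. Until then, use descriptive labels such as "Endo H-sensitive form".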